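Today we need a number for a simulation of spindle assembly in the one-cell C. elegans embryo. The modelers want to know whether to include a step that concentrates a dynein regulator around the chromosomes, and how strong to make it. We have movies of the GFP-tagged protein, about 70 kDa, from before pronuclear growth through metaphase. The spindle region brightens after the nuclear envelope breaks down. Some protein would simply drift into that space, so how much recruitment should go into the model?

Most people would inject a size-matched dextran and divide by its signal. But dextran itself accumulates in the spindle region after envelope breakdown. Different sizes do so with similar timing, so another size is unlikely to help. A reference enriched f-fold makes your answer f-fold too low. If protein and dextran both rose 1.5-fold, you would get one and leave a real process out of the model.

Choose the chemistry first. Start with polyethylene glycol, or PEG, which does not accumulate there. Take nonreactive, rhodamine-labeled PEG large enough to stay outside intact pronuclei. It is bulkier than a folded protein of equal mass, so try 20–40 kDa. Inject the gonad and wait at least three hours.

Next, image the tracer alone. Its spindle-to-cytoplasm ratio should start low and settle near one. If it goes clearly higher, change the dye or polymer. Compare the plateau with free GFP in separate embryos. GFP enters intact nuclei, so it checks only the final level.

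Now record protein and PEG together, aligning movies by tracer entry. Mask the centrosomes and measure mean spindle intensity, S(t). For each channel, calculate N(t) = S(t)/B, where B is mean embryo intensity before pronuclear growth. If you missed those frames, use concurrent cytoplasm for both channels.

Plot both curves. Once PEG levels off, calculate E(t) = N_protein(t)/N_PEG(t). Values above one indicate enrichment beyond passive entry. Expect the protein to peak roughly two to four minutes after breakdown. Give the modelers both N and E, and recheck the tracer if they differ much.

Keep those checks, because evidence for the polymer difference is thin and its mechanism is unknown. The PEG size and the division are reasoned choices that have not been validated. Finally, call the modeled step accumulation, since exceeding PEG does not establish specific binding.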